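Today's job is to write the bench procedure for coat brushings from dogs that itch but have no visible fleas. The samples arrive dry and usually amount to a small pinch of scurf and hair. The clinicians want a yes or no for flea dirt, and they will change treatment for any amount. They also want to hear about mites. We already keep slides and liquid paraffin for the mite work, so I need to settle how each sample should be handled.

A quick report based on one paraffin slide would call many lightly contaminated dogs negative. Magnification feels as though it should win, yet microscopy can miss something approaching half of the positives that it and wet paper find together. I suspect that a spreading bloodstain is simply easier to notice than a crumb among scales. Paper misses a few too, and I need the slide for mites, so I want both.

The division has to come before any liquid. I'll discard hair and bloody crusts, then make two equal piles. The first gets three drops of water on white blotting paper and ten minutes to dry, after which I tap it clear and inspect it for reddish halos. While waiting, I'll search the second in paraffin at ×40 overall for mites and dark red commas or spheres. A single find on either side means "present".

The evidence is limited and shows relative yield only. Skin blood can also stain paper, so a halo with a negative slide calls for a look at the dog's skin.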